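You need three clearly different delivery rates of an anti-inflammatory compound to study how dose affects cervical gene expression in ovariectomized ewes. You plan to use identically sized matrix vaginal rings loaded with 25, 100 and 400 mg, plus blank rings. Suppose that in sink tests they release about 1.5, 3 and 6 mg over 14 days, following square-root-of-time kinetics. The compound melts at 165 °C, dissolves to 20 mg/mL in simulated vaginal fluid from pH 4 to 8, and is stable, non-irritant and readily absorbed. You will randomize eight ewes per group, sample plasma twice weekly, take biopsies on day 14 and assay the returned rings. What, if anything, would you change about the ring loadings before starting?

Your loadings span sixteenfold and your release spans fourfold, which is what a matrix containing dispersed solid should give, since release scales with the square root of loading. The rings lose only about 6%, 3% and 1.5% of their contents, so none approaches exhaustion, and the melting point gives no reason to expect a liquid drug phase at body temperature.

A sink test measures how fast drug escapes the polymer when the surroundings remove it freely. In a ewe, scant fluid could saturate and make all three rings deliver alike. Here, though, the highest loading releases about 1.6 mg on the first day and about 0.2 mg daily by the end, while a single milliliter dissolves 20 mg. With ready absorption, the fluid should stay well below saturation, leaving the matrix in control.

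Vaginal pH should not disturb that, because solubility holds from 4 to 8. Stability and lack of irritation make degradation or drug-induced injury unlikely to distort the comparison, and the blanks cover the effect of wearing a ring. Rates will fall over time, but in proportion, preserving the twofold steps at biopsy.

The returned rings are more likely to mislead you. That assay measures what remains, and a 6 mg loss from 400 mg can disappear within ordinary variation in loading and extraction. Incomplete recovery would look like extra delivery. Plasma reflects clearance as well as input, but randomization and repeated sampling should let twofold differences between group means show through.

I would keep 25, 100 and 400 mg and the blanks exactly as planned. My one precaution is to judge separation from the plasma profiles, treating the ring assays as rough support, especially at the top loading. I am fairly confident you will get three distinct delivery rates near a ratio of one to two to four, though whether cervical gene expression follows them is what the experiment must establish.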